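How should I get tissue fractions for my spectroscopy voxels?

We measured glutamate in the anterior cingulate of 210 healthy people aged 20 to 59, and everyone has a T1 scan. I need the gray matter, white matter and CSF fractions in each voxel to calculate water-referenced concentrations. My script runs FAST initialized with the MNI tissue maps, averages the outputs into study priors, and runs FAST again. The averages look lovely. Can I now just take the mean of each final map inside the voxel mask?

Taking the mean within the mask is right, but regenerate the maps first. MNI initialization alone can bias FAST, apparently toward excess white matter at the expense of gray. Since everyone gets a similar error, it survives in your study priors, however lovely they look. Gray and white matter differ in water content and relaxation, so wrong fractions feed into your concentrations.

The essential repair is to rerun the first pass with no priors at all. Use the bias-corrected, extracted brains in native space, leave out the prior flags, and retain the partial volume outputs. Inspect them for repeated mislabeling, such as white matter lesions counted as gray.

Next, divide your sample into four decades and create a template for each. Normalize the scans to the same gray matter intensity, register them rigidly to MNI to retain their size, and average. Alternate progressively finer nonlinear registration with fresh averaging until the root mean square change between templates plateaus. Send each person's tissue maps through their final warp and average by tissue within the decade.

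Register the appropriate set back to each T1, then run:

`fast -a priors_to_subject.mat -A csf_prior gm_prior wm_prior -P brain`

Don't omit `-P`. It keeps the priors involved in the final classification, and age matching may buy you little if they only initialize the fit.

Before extracting fractions, test on some manually labeled scans excluded from the priors. For gray and white separately, calculate Dice as twice the shared volume divided by the sum of the automatic and manual volumes, and record the signed volume error. Do likewise for prior-free FAST and your current script. Gray matter should improve over the prior-free run, whereas white may not.

Support for this is thinner toward your oldest ages, and there is no established factor for correcting your existing fractions. Without manual labels, recalculating glutamate under each pipeline tells you only how sensitive it is to the priors.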